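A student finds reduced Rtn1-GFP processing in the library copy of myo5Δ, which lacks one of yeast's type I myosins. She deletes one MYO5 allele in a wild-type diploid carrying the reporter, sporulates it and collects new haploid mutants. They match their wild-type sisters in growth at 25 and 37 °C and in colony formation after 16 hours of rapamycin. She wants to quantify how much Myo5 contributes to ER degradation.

**Question 1. Most people would first repeat the overnight cleavage assay in the new mutants. When does that go wrong?**

It goes wrong when a library strain owes its health to a suppressor acquired during passaging. The suppressor can restore fitness while leaving the screened defect, so the remake proves far sicker than expected. Severe actin-patch defects, such as loss of End3 or of both type I myosins, make prolonged rapamycin treatment poorly tolerated, and death confounds cleavage. Such cases call for acute depletion or inhibition, combined with an early readout such as Atg11 colocalization with Atg40 at three hours.

**Question 2. Does this student need to change the assay?**

She does not. Her newly isolated haploids tolerate high temperature and survive the full treatment as well as their sisters, so her confidence does not rest on the library stock. Their health also fits the biology, because Myo3 remains and shares much of Myo5's function. She should keep the 16-hour endpoint. ER degradation is slow, and an early colocalization score would not measure the quantity she wants.

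**Question 3. How should she make and interpret the measurement?**

She should grow several independent mutant and wild-type segregants to log phase, save untreated samples, and add 200 ng/mL rapamycin or vehicle. After 16 hours, she should harvest equal amounts of cells, prepare extracts and blot for GFP, keeping the bands below saturation.

For each lane, she calculates free GFP / (free GFP + Rtn1-GFP), then divides by the value for treated wild type on the same blot. A result consistently below one indicates reduced degradation.

Finally, she should measure Pho8Δ60 activity in matching strains with and without rapamycin. If bulk autophagy is induced normally, she can report the reduction in cleavage as a selective ER-phagy defect.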